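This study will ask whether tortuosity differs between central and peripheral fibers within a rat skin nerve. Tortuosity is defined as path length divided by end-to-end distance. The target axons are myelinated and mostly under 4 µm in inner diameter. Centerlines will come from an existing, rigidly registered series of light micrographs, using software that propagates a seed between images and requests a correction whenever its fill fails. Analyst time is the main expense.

Centerline extraction will use consecutive sections. Thinning the stack appears to save effort, but with small axons in this tissue, the added failures at each step outweigh the steps removed. At 2.6 pixels/µm, doubling a 0.8 µm interval costs roughly a third more corrections, and tripling it costs almost half more. Seeds presumably miss narrow interiors more often as profiles shift or change shape over longer intervals. Paths will also be inspected for unflagged jumps between axons or into spaces between sheaths. Tortuosity will be calculated only from checked paths traced through every section.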